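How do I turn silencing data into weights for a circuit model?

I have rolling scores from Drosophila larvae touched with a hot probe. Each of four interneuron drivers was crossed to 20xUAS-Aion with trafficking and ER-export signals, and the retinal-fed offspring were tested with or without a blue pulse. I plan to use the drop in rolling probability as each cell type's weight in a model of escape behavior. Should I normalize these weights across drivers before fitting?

First establish that your unlit larvae are normal. With those signals, 20xUAS Aion can depress behavior before activation. Light may still reduce rolling, but the drop shrinks, potentially distorting each weight differently.

For every driver, compare unlit, retinal-fed larvae with driver-only and effector-only controls. Where they match, keep your data. Where they differ, exclude stray light, apply 595 nm closing light, and retest. If the deficit remains, repeat with 5xUAS and recheck the baseline before fitting. Evidence for this comes from one neuron type, and KCR1 can work well at 20xUAS.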